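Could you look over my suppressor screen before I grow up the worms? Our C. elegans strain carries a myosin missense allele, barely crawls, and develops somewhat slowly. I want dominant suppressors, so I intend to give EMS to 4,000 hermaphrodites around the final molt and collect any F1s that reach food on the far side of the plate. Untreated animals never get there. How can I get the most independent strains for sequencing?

Treating around the final molt is customary, but it can give you crawling F1s whose offspring are all paralyzed. An ethylated guanine may go through several replications before mispairing. If the mutation is fixed inside the F1 embryo, it can reach muscle and miss the germline. Treat at about L2, so that fixation can occur in the parent's dividing germ cells.

1. Bleach, hatch the eggs overnight without food, and then feed the larvae.
2. Because your strain is slow, watch a pilot plate for the pause in pumping that marks the first molt. Give EMS after it. L1 to L3 is acceptable, and the edge for L2 is tentative.
3. Spread the parents over many plates and collect crawlers throughout the brood. Sibling clusters are usually just a handful of animals.
4. Single several crawlers per positive plate to allow for sterility, but count one independent line per plate.
5. Check each F2. Expect about three-quarters crawlers, or occasionally all. None suggests a mosaic.

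If few fertile candidates transmit, treat earlier next time.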